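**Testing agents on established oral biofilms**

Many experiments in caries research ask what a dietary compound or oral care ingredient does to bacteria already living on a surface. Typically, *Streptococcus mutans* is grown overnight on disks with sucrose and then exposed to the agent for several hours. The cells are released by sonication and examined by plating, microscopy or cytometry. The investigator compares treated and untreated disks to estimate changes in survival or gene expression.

It is customary to optimize sonication on untreated biofilms, but this assumes that treatment leaves their strength unchanged. Caffeine, xylitol and some other stressors can stiffen a biofilm within four hours, sometimes about twofold, even while inhibiting growth. The likely cause is GbpC, a stress-induced lectin that appears to crosslink cells to existing glucans. Large aggregates then survive, and can be expected to inflate apparent killing and hide responsive cells.

Calibrate on the most resistant condition instead. Subject pilot biofilms from every group to 4, 8, 12 and 16 ten-second cycles, keeping them ice-cold. Examine at least three transmitted-light fields for each, and express the area of objects exceeding a cell pair as a fraction of all cell area. This measure understates thick clumps. Select the briefest routine giving a comparably small fraction everywhere, confirm that it preserves control viability and fluorescence, and apply it uniformly.

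Toughening is known from a single strain background in vitro, and glucan-poor biofilms may not show it. The pilot reveals whether it affects a given system.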